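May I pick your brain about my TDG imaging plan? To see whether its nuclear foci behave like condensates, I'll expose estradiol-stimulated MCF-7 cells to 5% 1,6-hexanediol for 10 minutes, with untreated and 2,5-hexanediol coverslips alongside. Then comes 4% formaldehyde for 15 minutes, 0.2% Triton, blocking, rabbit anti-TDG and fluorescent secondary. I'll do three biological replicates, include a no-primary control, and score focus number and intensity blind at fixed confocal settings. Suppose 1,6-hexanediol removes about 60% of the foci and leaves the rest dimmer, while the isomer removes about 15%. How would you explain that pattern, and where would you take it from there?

The isomer comparison is the informative part. Both compounds impose a similar solvent and osmotic load, but 1,6-hexanediol disrupts weak hydrophobic contacts more effectively, so 60% against 15% points towards those contacts holding the foci together.

Could the cells simply contain less TDG afterwards? Losing even half in ten minutes would require a ten-minute half-life, whereas TDG ordinarily turns over in hours. Degradation or leakage would have to be both very fast and largely absent with the isomer, so dispersal is much likelier. You can see that in the images you're already collecting, where diffuse signal should rise as the foci fade. The dimmer survivors would fit partial dissolution, perhaps leaving a chromatin-bound core.

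I'd read this as most TDG foci depending on weak hydrophobic interactions, which supports condensate-like behaviour without by itself proving phase separation. Next I'd image tagged TDG at near-endogenous levels in live cells, looking for fusion, rapid recovery after photobleaching, and foci re-forming after hexanediol washout.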